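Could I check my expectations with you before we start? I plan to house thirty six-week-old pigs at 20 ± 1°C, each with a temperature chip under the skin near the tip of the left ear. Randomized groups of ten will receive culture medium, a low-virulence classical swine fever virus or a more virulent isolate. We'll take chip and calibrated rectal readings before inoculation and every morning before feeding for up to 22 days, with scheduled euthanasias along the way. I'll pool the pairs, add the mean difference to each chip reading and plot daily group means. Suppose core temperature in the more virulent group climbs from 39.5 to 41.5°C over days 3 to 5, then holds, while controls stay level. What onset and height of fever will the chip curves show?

I first need to ask what the chip is touching. The ear tip is thin, uninsulated and used to shed heat, so its temperature depends heavily on blood flow. In a 20°C room, it can plausibly range from the twenties to the upper thirties while core temperature barely moves.

A pig raises its temperature partly by constricting those vessels. If the ear normally sits at roughly 32°C, losing a third of its warmth above room temperature would cost 4°C, outweighing the entire fever. Perfusion may recover at the plateau, but virulent classical swine fever can also impair ear circulation. Adding one pooled difference shifts every curve equally, so it cannot repair this, and cold-eared sick pigs would inflate the correction applied to controls.

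Could the other steps matter? The chip's casing and insertion cause some local inflammation, but that should subside within days and affect all groups. Culture medium should cause no sustained response. Restraint for rectal readings can constrict ear vessels, while holding the ear warms it, so I'd scan first without touching. These effects should mostly add scatter.

I therefore expect the chip curves to miss the true onset and height. The virulent group will probably look flat or dip over days 3 to 5, with any rise arriving late and erratically, rather than forming a 41.5°C plateau. I'd use the rectal readings to define fever, and implant the chips deep behind the ear base or in neck muscle, checking their offset separately in febrile and healthy pigs.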